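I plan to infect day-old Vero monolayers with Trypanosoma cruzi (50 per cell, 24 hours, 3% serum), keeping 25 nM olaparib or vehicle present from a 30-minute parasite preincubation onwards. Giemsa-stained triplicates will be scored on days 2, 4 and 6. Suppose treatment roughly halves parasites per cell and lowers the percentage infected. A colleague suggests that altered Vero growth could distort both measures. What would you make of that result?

Let's work out what the Vero cells would have to do. To halve parasites per cell by dilution alone, treated wells would need twice as many host cells, a whole extra doubling. Vero cells double roughly daily at best, and 3% serum and crowding will slow both arms. We have no good reason to expect a PARP inhibitor to accelerate them. If it slowed them, we would have fewer cells sharing the parasites, tending to raise both measures.

Could it instead kill infected cells selectively? We would need to lose a large share of them, and olaparib toxicity in repair-proficient cells generally takes micromolar concentrations, roughly a hundred times our dose. Yet 25 nM can inhibit PARP, whose sensitivity is in the low nanomolar range. Nor should binding exhaust the drug: a millilitre holds 25 pmol, against roughly 0.2 pmol of PARP in 100,000 cells.

Now we put the parasite's clock alongside. After a lag of about a day, amastigotes double roughly every 12 to 24 hours, so losing one division, or establishing fewer infections, readily gives a twofold difference. Around days 4 to 6, cells begin to rupture and release parasites, so our last count mixes replication, egress and reinfection. But rupture removes the most heavily loaded cells, which would initially tend to narrow the gap, and day 2 precedes it.

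We should read the result as a real reduction in infection by olaparib, with altered Vero growth an unlikely explanation. Host nuclei per field on the existing slides would answer your colleague directly. A gap on day 2 points towards entry or early establishment, and widening by day 4 towards slower replication. Because both partners were exposed, we cannot say whether the drug acts on host PARP, parasite PARP or both.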